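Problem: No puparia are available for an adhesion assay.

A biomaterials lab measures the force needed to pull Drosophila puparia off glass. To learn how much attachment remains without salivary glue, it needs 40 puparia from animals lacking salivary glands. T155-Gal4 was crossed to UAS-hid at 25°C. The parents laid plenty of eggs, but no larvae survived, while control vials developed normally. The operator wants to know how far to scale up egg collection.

Likely cause: T155-Gal4 probably expresses hid in vital tissues as well as the glands. Collecting more eggs is unlikely to help, and AB1, C147 and 34B are equally lethal with hid. The off-target killing is inferred, but gland loss alone need not prevent pupariation on soft food.

Remedy: Replace the driver with GawB-derived hsp70-Gal4 and omit heat shock entirely. It has constitutive salivary gland activity in all three instars, possibly from a cryptic enhancer in the vector.

1. Check the construct in the stock record, because other heat-shock drivers may behave differently. A third-chromosome insertion is known to work.
2. Cross the line to UAS-nuclear-GFP. Inspect each instar at your rearing temperature and proceed if only the glands fluoresce.
3. Cross the driver to flies carrying UAS-hid together with UAS-nuclear-GFP. Retain the reporter-only cross as your control.
4. Hold cultures at 25°C from egg laying until pupariation. Keep slides and microscope stages below 30°C too, since heat can trigger Gal4, and hence hid, throughout the animal. Do not add a Gal80ts shift at 30°C or above.
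5. Mix roughly equal parts dry yeast and water, serve it fresh to both groups, and keep it moist. The glands are thought to lubricate food.
6. Before moving larvae onto glass, confirm that living hid animals lack detectable glands and that controls show them clearly. Green nuclei elsewhere signal unwanted induction.
7. Run a pilot to estimate p, the fraction of hatchlings that pupariate. Start with at least 40/p hatchlings, using the lower confidence limit for p. If that limit were 0.25, you would need 160.

Limits: Survival, developmental delay and the timing of gland loss are not established, so watch the pilot before booking the force tester. Survival also cannot exclude expression in dispensable tissues.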